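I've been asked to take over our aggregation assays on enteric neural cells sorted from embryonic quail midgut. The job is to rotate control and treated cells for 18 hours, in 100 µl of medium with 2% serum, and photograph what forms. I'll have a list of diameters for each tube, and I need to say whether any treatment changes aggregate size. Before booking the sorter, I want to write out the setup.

The usual approach would be to resuspend whatever each sort yields in the standard volume, but that lets yield set the density, and density can change size. Diameter is about constant between 0.17 and 0.5 million cells/ml. At 0.67 million it is smaller, and at 1.0 million smaller again, with many more aggregates. I could mistake a generous harvest for an inhibitory treatment.

First, I'll count the cells and bring every condition to about 0.3 million cells/ml, or 30,000 per tube. A slight miscount matters little there.

Second, I'll supply controls and treatments from the same sorted pool, because NCAM-high fractions make larger aggregates than NCAM-low ones.

Third, I'll fix the speed and endpoint. Aggregates are slightly larger at 150 rpm than at 0–75 rpm, and keep enlarging to at least 48 hours.

Fourth, I'll measure round, well-defined aggregates by the same rule in every tube. If density ever becomes our variable, I'll arrange to image many small aggregates and count them directly.

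Should we need denser cultures routinely, I'll split one preparation into triplicates at 0.3 million and the highest density proposed. At the endpoint I'll add a live/dead stain, image each whole sample, count and size compact aggregates, and tally loose clusters and free cells separately. Matching size, viability and unincorporated fraction would allow either density. A fall in size alone would mean diluting or accepting smaller aggregates. Proportionally more dead or unincorporated cells would mean diluting.

That check wouldn't reveal the cause. Dense suspensions may start many clusters that use up the free cells and fuse poorly, or they may wear out the medium. The question is unsettled, but my setup works in either case. I'm writing 30,000 cells per tube into the protocol.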